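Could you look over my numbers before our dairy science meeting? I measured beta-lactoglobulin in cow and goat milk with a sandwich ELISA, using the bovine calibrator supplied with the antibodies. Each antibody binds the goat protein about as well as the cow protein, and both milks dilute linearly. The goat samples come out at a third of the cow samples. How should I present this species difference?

Most people would plot those values directly, but hold off. Antibodies that bind equally well alone can misread a related protein severalfold as a pair, possibly because capture reshapes the detection site. A constant bias also leaves dilution linear.

Purify both proteins, establish their concentrations by A280, and run both series on one plate in matching milk matrix. Divide the goat protein's apparent concentration on the bovine curve by its known concentration to see whether your assay is affected. Then read each milk against its own species' standard, and present whatever difference remains.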